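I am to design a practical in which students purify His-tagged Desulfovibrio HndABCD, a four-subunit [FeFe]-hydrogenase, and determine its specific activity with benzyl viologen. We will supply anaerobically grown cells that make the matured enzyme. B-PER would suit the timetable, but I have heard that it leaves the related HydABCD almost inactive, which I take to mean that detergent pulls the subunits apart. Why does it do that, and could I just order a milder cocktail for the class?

Before writing the handout, I need to divide one HndABCD pellet and compare the proposed classroom lysis with protected sonication.

The effect on HydABCD is real. B-PER yields purifiable protein with less than about a fortieth of the dye activity obtained by sonication with DTT and FMN. My story about separated subunits, though, is a guess. Detergent could be harming the complex, but that extraction also involves an hour at room temperature without either additive, so oxidation or an escaping cofactor would fit as well. A milder cocktail would not necessarily help. Equally, HndABCD could prove tolerant, as HydA1 and CpI are of strictly anaerobic BugBuster lysis with dithionite.

For the rehearsal, both portions get nitrogen-saturated buffers, and argon over the pellets, suspensions and extracts. I will treat one with detergent exactly as the students would. The other I will suspend, at 10 mL per litre of culture, in 50 mM Tris-HCl (pH 7.5), 150 mM NaCl, 25 mM imidazole, 1 mM DTT and 2 mM FMN, plus lysozyme and DNase I. It needs 20 minutes of pulses at 20% amplitude, alternating 5 seconds on and 5 seconds off over 40 minutes.

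After spinning out the debris, I will measure benzyl viologen reduction under hydrogen, subtract the rate in nitrogen-saturated buffer, and divide by milligrams of protein.

The enzyme must also last the afternoon, and some hydrogenases seem to decay sooner without fresh dithionite. I will check the resin's compatibility, then follow activity with and without it.

The students will use detergent if its extract is comparably active and the activity survives the nickel column. If it falls clearly short, I will sonicate the cells before class and hand out sealed, argon-flushed extracts.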